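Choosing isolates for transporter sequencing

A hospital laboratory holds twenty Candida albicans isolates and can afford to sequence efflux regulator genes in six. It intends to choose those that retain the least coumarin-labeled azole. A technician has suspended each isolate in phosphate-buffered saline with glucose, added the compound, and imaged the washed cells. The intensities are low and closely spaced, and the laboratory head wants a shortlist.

A shortlist drawn from these images may simply rank noise. Although buffer with glucose reveals efflux differences with rhodamine 6G, it can leave even susceptible cells unstained by a coumarin azole. Omitting glucose does not help. Visible accumulation appears to require growth, though this explanation is inferred from limited evidence.

The measurement should therefore be repeated in rich medium. Dilute overnight cultures 1:50 in YPAD, shake at 30 °C for two hours, and add probe to 1 µM directly in the culture. Wash in PBS and image about two hours later. Include susceptible and high-efflux controls, and proceed only if the former is clearly labeled and the latter dim.

Exposure time also matters, because the probe remains an antifungal. Prolonged treatment probably makes membranes leaky, so late brightness can reflect injury. Run a time course, ideally beside a less potent enantiomer, and sample before their signals separate.

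Rank isolates by cell intensity minus background, averaged over independent experiments. Before committing the dimmest to sequencing, confirm efflux with rhodamine and measure minimum inhibitory concentrations, which brightness does not reliably predict.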